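Skimming a draft bacterial genome with half its transfer RNA genes missing, I would have blamed shallow sequencing. That would be wrong. Short unpaired reads cannot span the repeats housing those genes, so they drop out at any depth. A method can exclude a whole structural class while its overall output looks healthy.

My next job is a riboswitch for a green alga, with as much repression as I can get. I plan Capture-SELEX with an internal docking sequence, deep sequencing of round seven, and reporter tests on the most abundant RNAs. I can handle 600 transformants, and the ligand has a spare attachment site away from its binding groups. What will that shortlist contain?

It will contain RNAs that dock well and then release. Hybridisation limits me as read length limits the assembler, and my excluded class is aptamers that enclose the docking sequence in their fold. Extra reads won't lift their rank. On limited yeast evidence they can include the strongest switch, so I suspect my shortlist could undersell the library in algae too.

I'll add a separate ten-round selection on ligand-coupled resin and reserve at least 300 transformants for its late pools, ignoring poor medians and low read counts. I'll retransform outliers and test their docking. A winner that docks poorly would bear out my suspicion.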